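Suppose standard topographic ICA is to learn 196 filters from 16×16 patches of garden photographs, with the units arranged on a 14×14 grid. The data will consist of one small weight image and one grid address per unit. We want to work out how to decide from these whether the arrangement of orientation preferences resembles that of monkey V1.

Each unit has a grid address g, an orientation θ and a receptive-field center x. Training groups correlated energies in g without requiring x to follow g globally. Hence smooth θ(g) need not imply smooth θ(x), and in this model θ(x) is indeed scrambled. Missing global retinotopy is probably responsible, though scatter and sparse sampling could suffice. Whether V1's θ(x) keeps its domains is unsettled, so scrambling alone rejects nothing. Before claiming resemblance, then, obtain x and θ from Gabor fits and plot unsmoothed points at x, colored by θ.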